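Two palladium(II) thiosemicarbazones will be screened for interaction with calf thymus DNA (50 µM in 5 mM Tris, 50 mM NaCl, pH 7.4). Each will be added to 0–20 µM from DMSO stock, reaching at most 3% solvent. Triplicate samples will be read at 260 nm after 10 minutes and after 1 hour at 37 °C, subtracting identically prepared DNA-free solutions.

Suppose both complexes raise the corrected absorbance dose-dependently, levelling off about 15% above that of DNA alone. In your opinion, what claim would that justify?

The result would justify saying that both complexes interact with calf thymus DNA in vitro, producing a concentration-dependent, saturating hyperchromic change of about 15% at 260 nm. That is a sound positive result for a screen.

The DNA-free blanks remove the absorbance of the unbound complex and the solvent, so the excess means that the mixture absorbs differently from the sum of its parts. The plateau is consistent with a limited number of sites becoming occupied. If the DNA concentration is expressed in nucleotides, its absorbance will be roughly 0.33 in a 1 cm cell, making the rise about 0.05, which is readily measurable in triplicate.

DMSO rises with the dose, so it is reasonable to ask whether it could be unstacking the DNA. At 3%, however, it lowers the melting temperature by only about 2 °C. Calf thymus DNA in this salt melts at roughly 75 to 80 °C, some 40 °C above the incubation temperature, and denaturing it at 37 °C would take many times more solvent. The duplex will remain intact, and DMSO's own absorbance is already subtracted. The solvent would therefore neither create nor conceal a change of this size.

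The claim should be worded as interaction, with the binding mode left open. Hyperchromicity is compatible with local loss of base stacking, but the complex's own absorbance at 260 nm can also change when it binds, so the 15% is not a measure of how much DNA has unwound. Similar plateaus also need not mean equal affinities.

Report the two time points separately. Agreement would indicate that the change is essentially complete within 10 minutes, whereas a further rise by one hour would suggest a slower step, such as palladium coordinating to the bases.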